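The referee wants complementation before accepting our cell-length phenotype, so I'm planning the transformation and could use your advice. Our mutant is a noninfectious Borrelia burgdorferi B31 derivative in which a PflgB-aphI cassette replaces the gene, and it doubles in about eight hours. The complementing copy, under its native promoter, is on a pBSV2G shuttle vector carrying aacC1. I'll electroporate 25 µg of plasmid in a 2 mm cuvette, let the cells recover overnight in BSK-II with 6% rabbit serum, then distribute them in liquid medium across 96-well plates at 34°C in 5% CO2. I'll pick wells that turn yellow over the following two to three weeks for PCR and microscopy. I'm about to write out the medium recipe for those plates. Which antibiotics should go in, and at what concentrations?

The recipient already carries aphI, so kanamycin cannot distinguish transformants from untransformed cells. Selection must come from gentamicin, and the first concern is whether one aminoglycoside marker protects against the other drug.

A standard dose is dependable only if it inhibits the actual recipient, and nothing supplied shows that this mutant has been tested in gentamicin. The planned readout would cope badly with a failure. Surviving parental cells would acidify the medium just as transformants do, and PCR could reject those wells but could not restore the lost selection.

That makes the risk costly without showing that it is real. Indeed, the known specificity of the aphI enzyme would suggest little protection. Only experimental testing of marked B. burgdorferi reveals that strains carrying PflgB-aphI can grow in the customary 40 µg/mL gentamicin and need about 80 µg/mL for inhibition. This observation is narrow, coming from liquid culture of a noninfectious B31 background, but those are the conditions planned here. Resistance from aacC1 extends far above either dose.

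The plates should contain gentamicin at 160 µg/mL and kanamycin at 200 µg/mL, both as final concentrations in BSK-II with 6% rabbit serum. The gentamicin figure is a reasonable allowance for dense inocula and long incubation rather than a validated optimum. Cells electroporated without DNA should be plated at the same density and kept for the full three weeks. If those wells stay red, yellow wells on the transformation plates are credible candidates for PCR and microscopy.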